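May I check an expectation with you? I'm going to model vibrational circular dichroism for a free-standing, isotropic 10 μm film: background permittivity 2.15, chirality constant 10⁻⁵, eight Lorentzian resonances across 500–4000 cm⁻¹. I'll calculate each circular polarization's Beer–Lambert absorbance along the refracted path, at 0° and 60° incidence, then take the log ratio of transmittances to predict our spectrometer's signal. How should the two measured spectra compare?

I begin with what the detector registers, which is the difference in total transmitted power between the two incident handednesses. With an index of about 1.47, light entering at 60° refracts to 36°, lengthening the path by a factor of 1.24.

Could the surfaces scramble that difference? At 60°, each reflects about 16% of s-polarized light and almost no p-polarized light. I estimate that roughly 1–3% of the transmitted power changes handedness. The conversion is symmetric, so with zero chirality both inputs would transmit equally and the signal would vanish. It therefore slightly rescales the dichroism without creating any. Interference largely cancels in the ratio at normal incidence, while at 60° it could modulate band strengths by roughly 10% and add slight ripple, too little to reshape strong bands.

The tilted film is also a partial linear polarizer, so stray birefringence in a real spectrometer could give a baseline comparable to or larger than these tiny bands. That would persist without chirality, so I would subtract a matched racemic film at the same tilt.

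I expect the two baseline-corrected spectra to have the same band positions and signs and very similar shapes, with the 60° spectrum roughly a quarter stronger, much as your calculation predicts.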